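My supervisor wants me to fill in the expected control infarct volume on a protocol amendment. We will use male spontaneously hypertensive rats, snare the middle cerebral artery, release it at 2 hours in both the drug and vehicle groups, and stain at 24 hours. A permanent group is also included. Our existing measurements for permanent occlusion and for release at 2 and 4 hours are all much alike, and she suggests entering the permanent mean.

Reopening an artery late can cause a bigger infarct than leaving it closed, despite an earlier plateau. For these rats, that means roughly half again with release at 6 hours. Our release is at 2 hours, though, where our own measurements already match permanent occlusion. I will enter the permanent mean, confirm reflow as usual and compare drug with vehicle. If we ever go past 4 hours, I will pilot that time first, since the late increase is inconsistent across laboratories.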